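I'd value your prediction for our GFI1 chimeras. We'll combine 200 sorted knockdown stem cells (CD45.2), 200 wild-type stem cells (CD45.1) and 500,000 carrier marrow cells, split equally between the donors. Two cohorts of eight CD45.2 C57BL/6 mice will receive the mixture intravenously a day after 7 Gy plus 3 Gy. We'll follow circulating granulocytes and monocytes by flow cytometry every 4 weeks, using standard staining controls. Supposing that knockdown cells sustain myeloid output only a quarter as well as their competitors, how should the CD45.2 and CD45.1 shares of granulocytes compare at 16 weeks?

In a competitive transplant, each donor's share reflects how many stem cells it supplies multiplied by how well they perform. Granulocytes live only a few days at most, and transplanted short-term progenitors are largely spent by 16 weeks, so by then you are reading ongoing stem cell output.

Your sorted cells go in at 1:1. The carrier marrow contains stem cells too, roughly a few dozen functional ones in 500,000 cells, but it is split equally between the donors. Assuming similar stem cell frequencies in the two marrows, it adds to both sides and preserves the starting ratio. With a quarter of the output, the knockdown share is 0.25/(0.25 + 1), or 20%.

The one thing I pause over is that the recipients are also CD45.2, so surviving host cells will be counted as knockdown cells. For that to hide the defect, the host would have to supply over a third of the granulocytes. After 10 Gy in total and a graft this large, I would expect a few percent at most. Radioresistant host cells linger mainly among T cells and tissue macrophages, which you aren't scoring. Even a 5% host contribution would only move the split to 24:76.

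So I predict about 20% CD45.2 and 80% CD45.1 granulocytes at 16 weeks, roughly 1:4 in both cohorts, with some scatter between mice. Monocytes should show much the same ratio.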